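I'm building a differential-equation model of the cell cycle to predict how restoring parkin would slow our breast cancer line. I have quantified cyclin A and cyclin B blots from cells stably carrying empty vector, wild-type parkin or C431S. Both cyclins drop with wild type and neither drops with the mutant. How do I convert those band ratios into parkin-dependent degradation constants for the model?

Those drops may belong in your synthesis terms, because C431S can lose transcriptional repression too. Before fitting, fuse a nuclear export signal to intact parkin's N terminus, verify export, and titrate wild type to equal abundance. Measure both cyclins' mRNA and protein against vector. If the fusion restores both levels, provisionally model reduced synthesis. If it restores mRNA while protein stays low, model repression plus degradation. Take the constants from half-life measurements in vector and wild-type cells, since export can exaggerate cytoplasmic degradation and remove nuclear degradation.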